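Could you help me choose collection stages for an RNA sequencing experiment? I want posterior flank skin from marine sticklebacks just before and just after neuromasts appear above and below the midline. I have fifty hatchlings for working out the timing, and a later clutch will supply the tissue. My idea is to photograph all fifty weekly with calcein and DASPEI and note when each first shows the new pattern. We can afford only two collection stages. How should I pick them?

Change the timing series first, because both collections depend on it. Sticklebacks given DASPEI repeatedly are reported to stain unreliably. If you miss the earliest new neuromasts, your "before" tissue could come from fish that already have them.

1. Keep ten fish individually for weekly calcein alone, using 0.2% for 10 minutes and two washes. They will tell you how quickly plating advances.
2. Use the other forty once each, five per week. Give calcein, followed a day or two later by 0.025% DASPEI for 15 minutes. Rinse, photograph and remove them from the series.
3. Rank those fish by plate count, and score your target segments for neuromasts off the midline.
4. Collect the later clutch at the highest plate count where that pattern is still rare and the lowest where it is usual.

The warning has no firm numbers behind it, and other labs' findings are mixed, so your stock may be unaffected. To find out, restain some spare fish throughout the schedule and compare them with previously unstained siblings at matching stages.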